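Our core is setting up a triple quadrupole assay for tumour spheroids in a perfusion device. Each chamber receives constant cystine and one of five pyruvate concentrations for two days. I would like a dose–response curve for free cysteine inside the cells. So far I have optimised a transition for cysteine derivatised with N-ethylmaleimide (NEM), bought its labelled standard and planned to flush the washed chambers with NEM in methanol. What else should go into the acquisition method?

Change the extraction and the targets. NEM strips cysteine from its reversible pyruvate adduct, 2MTDC, before the sample reaches any detector. Your curve could be flat despite a falling free pool, and a labelled standard will not correct that.

Extract washed spheroids in plain 80% methanol. Target 1DC and 3GC, the thioethers formed irreversibly in cells from cysteine and dihydroxyacetone phosphate or glyceraldehyde-3-phosphate, respectively.

To make standards, react each triose phosphate at 1 mM with 2.5 mM labelled cysteine for one hour at 37°C, then quench with ten volumes of your NEM solvent. Optimise transitions on these, allowing for the label. Both native precursors are m/z 194 in positive mode, as is carboxyethylcysteine, so establish HILIC separation.

Plot analyte-to-standard ratios per cell volume, relative to the lowest pyruvate dose. Measure 2MTDC (m/z 190, negative mode) in unspiked aliquots, and keep separate NEM chambers for total available cysteine.

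The curve reflects accumulated exposure and gives no concentrations. Spheroid performance is unestablished, so confirm a response to 50–800 µM cystine, and monitor triose phosphates and conjugates in the outflow.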